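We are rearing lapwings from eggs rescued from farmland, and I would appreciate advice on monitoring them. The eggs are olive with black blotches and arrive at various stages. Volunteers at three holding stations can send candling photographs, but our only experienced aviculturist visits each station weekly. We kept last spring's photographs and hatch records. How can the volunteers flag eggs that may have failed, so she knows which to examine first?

Ask for a picture from each end, and base the flag on how clearly the air space is separated from the contents at the blunt end. A sharp, smooth division suggests a living embryo. An indistinct division or vague cavity earns a flag, since it suggests decay or infertility. A poor picture needs repeating. Tell volunteers never to flag an egg just because they cannot find vessels. Such shells can hide vessels and blood rings alike, and her queue would fill with healthy eggs.

Because arrival ages vary, an indistinct division may only mean that an egg is young. Keep incubating and photographing it. Work backward from last spring's hatch dates to see when the division became clear, and select reference pictures by age.

I am borrowing this cue from ibis at a single facility, so try it blind on your remaining archived pictures. Check how often each volunteer passes living eggs and flags dead ones.

Your aviculturist makes the final decision, looking for halted growth, a shifting shadow, and fluid entering the air space on gentle tilting.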